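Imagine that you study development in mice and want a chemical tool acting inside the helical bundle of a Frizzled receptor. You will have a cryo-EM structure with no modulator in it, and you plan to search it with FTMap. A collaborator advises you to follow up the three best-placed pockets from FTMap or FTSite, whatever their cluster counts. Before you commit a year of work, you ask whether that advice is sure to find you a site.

No, it isn't sure to, but you should take it. Think about what you would otherwise do. You would demand 16 clusters, the standard for soluble proteins, and that standard throws away a sizeable minority of real GPCR allosteric pockets. A perfectly good site can show about ten.

Does ranking recover known interior sites? Yes, usually, and it has done so in classes A, B, C and F, the last of which includes your receptor. But most of those structures were crystals with the modulator already in place. Yours is an empty cryo-EM structure, so don't assume the same odds. Both programs can also miss sites facing the lipid, and the deep pocket of mGlu5. And we have no comparison telling us whether rank or cutoff gives more false alarms.

So here is what you do. First, cut the structure down to the seven-helix domain and run both programs. Second, write down every pocket with FTMap hot spot zero, one or two, and every pocket among FTSite's best three. You don't need them to agree. Third, go through all the pockets, adding the counts of hot spots whose centers sit less than five angstroms apart. Rank again and note any new arrivals in the top three. This trick helps at some sites we already know, and whether it finds new ones remains to be seen. Fourth, hold on to anything that reaches 16, and cross off natural-ligand and lipid sites, even the winner.

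Now, if a close relative has been solved with a potent modulator, rehearse on it. Take the modulator out and map it next to a druggable soluble protein. If the soluble one misses 16, check your setup. If just the receptor pocket misses, you've shown that the cutoff is unsafe, though not why. If both pass, stay with rank, because another structure could fail. And if neither program puts that pocket in its top three, add another method.

Then take your shortlist to the bench and test it.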